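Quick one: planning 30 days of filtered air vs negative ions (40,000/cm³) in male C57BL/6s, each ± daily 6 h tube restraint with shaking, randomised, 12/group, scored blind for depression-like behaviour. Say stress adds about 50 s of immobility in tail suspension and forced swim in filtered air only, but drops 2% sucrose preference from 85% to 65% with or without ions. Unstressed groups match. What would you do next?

Tail suspension and forced swim both measure how long a mouse keeps struggling in an inescapable situation, while sucrose preference measures its response to reward. These behaviours depend on partly different circuits, so a treatment can protect one and leave the other impaired.

Anything that simply makes mice more active also lowers immobility, but a general stimulant should have done that in your unstressed ion group too, and it matches the controls. I would therefore read this as ions preventing the stress-induced shift to passive coping, with no detectable protection against anhedonia. The fall to 65% also shows that the ion-exposed mice still responded to the stress.

Next, I'd confirm the stress-by-air interaction for each outcome, then run a fresh cohort with the same four groups to test that split directly. Keep one immobility test, add an independent reward measure such as female urine sniffing, and include open-field activity. Measure corticosterone at baseline, after restraint and during recovery to see whether ions blunt the hormonal stress response.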